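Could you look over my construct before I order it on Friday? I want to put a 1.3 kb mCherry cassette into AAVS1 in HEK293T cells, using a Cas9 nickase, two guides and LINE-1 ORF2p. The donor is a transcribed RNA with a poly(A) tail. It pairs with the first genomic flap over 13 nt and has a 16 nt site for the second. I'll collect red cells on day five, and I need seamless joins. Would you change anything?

Yes, make both binding sites about 30 nt. Annealing alone doesn't fix where ORF2p starts: it prefers poly(A), tolerates mismatches and apparently primes on the tail. With 13 nt, perhaps half your first-strand junction reads will carry indels, even in red cells whose other junction is over 95% clean. At 30 nt, expect nearer 80% clean with similar yield. Avoid 50 nt, which can lower efficiency. These estimates are thinly tested across loci, so sequence each junction separately and calculate its indel-free share of all quality-passing reads, including off-size products.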